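A pharmacologist who sees a Gs biosensor light up naturally assumes that the signalling protein Gs is responsible. However, the sensors Nb37 and KB1691 also respond to activation of the related Gq/11 proteins, whether directly or not. Only the response that survives a Gq/11 inhibitor should be assigned to Gs.

An ecologist makes a similar assumption with PCR primers meant for one diatom genus. In Arctic water they also amplify a common outsider, whose product is of believable size and adds a false species. In both fields, a tool's catch is wider than its name, and the intended target receives all the credit.

Worked case.

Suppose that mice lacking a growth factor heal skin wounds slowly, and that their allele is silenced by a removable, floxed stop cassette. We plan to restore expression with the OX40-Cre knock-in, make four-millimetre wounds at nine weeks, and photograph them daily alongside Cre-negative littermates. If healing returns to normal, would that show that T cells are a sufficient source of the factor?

A claim of sufficiency requires that nothing else be switched on, and here one supposedly exclusive tool is the only guarantee. The driver is our sensor or primer pair, and any other cell that removes the cassette is the hidden contributor. Rescue by such cells would exaggerate what T cells can do.

The hidden contributors in this case sit at the wound edge. OX40-Cre recombines extensively in the epidermis and hair follicles before any injury, so expect the gene to be restored in keratinocytes as well as T cells. Their effect on healing cannot be subtracted afterwards like a stray peak. Instead, transplant Cre-positive or Cre-negative marrow, both carrying the silenced alleles, into irradiated Cre-negative hosts that also lack the factor. Confirm chimerism after eight to twelve weeks, and then wound. If the marrow rescues healing, test purified T cells before calling them sufficient.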